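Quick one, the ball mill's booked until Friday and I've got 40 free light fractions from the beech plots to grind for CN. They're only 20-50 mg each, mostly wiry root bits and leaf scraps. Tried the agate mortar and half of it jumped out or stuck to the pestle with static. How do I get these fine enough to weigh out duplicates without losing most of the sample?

Grind them wet with ethanol, which stops both the static and the jumping. Dry them overnight at 50-60 °C, snip them finely inside a glass vial, then grind in the agate with a few drops of pure ethanol, topping up as needed. Let it evaporate in the mortar so anything dissolved stays with the sample, scrape out and redry at 60 °C.

If the roots stay wiry, borrow a bead beater and use 2 mL tubes with two or three 3 mm steel balls, for 1-2 minutes at 25-30 Hz. Keep runs short, as abraded plastic adds carbon.

You only need about 2-4 mg per capsule. Try spare litter first, and if duplicates differ by more than about 5% of their mean, keep the rest for Friday's mill.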